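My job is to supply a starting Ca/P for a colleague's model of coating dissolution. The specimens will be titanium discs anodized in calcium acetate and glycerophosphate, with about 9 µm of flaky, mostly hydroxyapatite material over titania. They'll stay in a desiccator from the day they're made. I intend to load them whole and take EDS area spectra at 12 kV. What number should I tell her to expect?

Most people would ask whether moisture will alter the coating beforehand, but the desiccator takes care of that.

I'm less comfortable about taking a number from a jagged, layered object with a calculation meant for a plane of one substance. Signals leaving such an object cross unequal amounts of material, and some are weakened more than others. Anything lying on top also gets more than its share of attention.

So my flakes could be soaking up phosphorus X-rays, or carrying calcium-rich deposits. Those are only candidate explanations, but coatings of this kind are known to be capable of reading high from above. I might get something near 2.1 from a layer that would give about 1.7 in section. Her model would then start with over a fifth more calcium per phosphorus, and she might explain the shortfall in solution by a precipitate that doesn't exist.

I'll tell her to pencil in about 1.7, and that a face-on value could be up to 0.5 higher. I can't simply subtract that, since the gap varies with the coating. After collecting the whole-disc spectra and diffraction, I'll prepare polished sections in conductive resin and run three or more line scans on replicate discs. The outer layer begins where titanium falls and calcium and phosphorus level off. I'll average its outermost 2 µm, skipping voids, and divide mean calcium by mean phosphorus in atomic percent. Support for this is limited to better agreement with diffraction, so she'll get the section mean and spread as a working estimate, with the face-on value alongside.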